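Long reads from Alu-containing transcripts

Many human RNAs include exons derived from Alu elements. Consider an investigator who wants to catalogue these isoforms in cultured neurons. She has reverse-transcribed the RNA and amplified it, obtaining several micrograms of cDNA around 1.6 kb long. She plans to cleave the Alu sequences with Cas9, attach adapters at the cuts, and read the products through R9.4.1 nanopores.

Phosphatase alone cannot silence so many background ends. Their 3′ hydroxyls apparently still accept adapters, leaving most pores unproductively occupied. Prior blocking nearly abolishes this effect.

Treat 2 µg of cDNA for two hours at 37 °C in 50 µL of buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂. Inactivation, purification, dephosphorylation and cleavage follow. Next, digest the bound Cas9 for an approximately fourfold gain, and inactivate the protease before tailing and ligation. Because the evidence is narrow, verify low adapter occupancy during the first 30 minutes.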